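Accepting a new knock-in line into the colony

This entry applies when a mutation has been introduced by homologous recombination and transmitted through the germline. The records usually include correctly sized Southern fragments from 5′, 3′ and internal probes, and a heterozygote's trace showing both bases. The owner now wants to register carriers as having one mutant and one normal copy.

1. Record replacement as unconfirmed, because a tandem duplication larger than the probed fragments can retain a normal copy and pass these checks.
2. Test homozygotes, or carriers whose other allele deletes the assayed region. Nothing masks the targeted chromosome in these animals, so normal sequence should vanish.
3. Alternatively, count copies by quantitative PCR as 2 × (carrier target/reference) ÷ (wild-type target/reference). Replacement gives two, whereas one retained copy gives three.
4. Register replacement once either test supports it. If either is abnormal, sequence the genome to define the rearrangement.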